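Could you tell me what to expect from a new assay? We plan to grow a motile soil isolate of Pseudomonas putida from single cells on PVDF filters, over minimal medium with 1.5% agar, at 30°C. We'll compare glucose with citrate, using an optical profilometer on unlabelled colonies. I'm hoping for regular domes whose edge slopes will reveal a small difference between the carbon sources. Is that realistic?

People often fear that an oxygen-starved core will go dark and spoil the measurement, but your instrument reads the surface and needs no fluorescence.

I would look instead at what the cells are standing on. Your recipe specifies the firmness of a layer that they won't touch. Whenever a porous sheet is slipped between an organism and its substrate, dissolved food gets through, but the substrate's mechanical hold may not.

Motile E. coli K-12 keeps moving on PVDF over hard agar, perhaps in a thin wet layer, and its colonies turn out asymmetric and inconsistent. Your isolate also has flagella and will sit on the same material, so I suspect that you'll get uneven mounds, although I can't be sure for this species. The scatter could conceal a small change in slope. If the carbon source affects swimming, you could also mistake a difference in movement for one in growth.

Don't count on 1.5% agar to immobilize cells on a filter. In E. coli, the remedy is a parent lacking the flagellin gene, *fliC*, which gives reproducible, axially symmetric colonies with its adhesin genes intact. Make the corresponding deletion, and grow it beside your isolate on both media, imaging at the same age. Compare outlines, profiles along several directions, and overlays of independent replicates. If flagella are causing trouble, the mutant should be rounder and more consistent. In that case, provided that flagellum-dependent architecture isn't your subject, run the whole comparison in the ΔfliC strain.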